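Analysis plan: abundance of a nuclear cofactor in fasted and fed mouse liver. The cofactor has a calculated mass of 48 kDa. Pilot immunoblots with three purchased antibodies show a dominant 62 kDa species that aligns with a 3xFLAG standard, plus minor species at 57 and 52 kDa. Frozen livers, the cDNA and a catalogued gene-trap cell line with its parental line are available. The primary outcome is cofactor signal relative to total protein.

The band used for the outcome will be fixed before the feeding groups are compared. We will not default to 62 kDa. Antibodies with overlapping immunogens can share an abundant off-target, and the acidic tag may slow the standard enough to align with it. A scarce cofactor could then be a minor, faster species. All three species will undergo the following assessment.

Antibody independence. Immunogens will be mapped onto the protein, and overlapping reagents treated as one group. We will ensure that at least one antibody recognizes an unrelated region.

Reference position. Empty-vector, untagged and tagged transfections will share a gel with liver lysate and be probed for the cofactor. The untagged product will define the expected position. Liver species running above a longer, comparably modified tagged product will be considered suspect. Evidence on tag shifts is too limited to support a numerical correction.

Sensitivity. A tissue with high cofactor mRNA will be included so that weaker antibodies can contribute.

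Depletion. This test carries the greatest weight. We will first assay full-length transcript in the gene-trap line, since splicing can bypass a trap. If much remains, we will substitute a verified knockdown, because a small band change in a leaky mutant could reflect other altered genes. Equal loads of depleted and parental lysate will be probed with each antibody.

Fallback. Without a clean knockout, we will also examine an animal whose cofactor diverges within one immunogen, enriching the protein first if it is scarce. The candidate should be undetected by that antibody but detected by one against a conserved region.

Decision rule. We will quantify a band only if it declines with depletion across antibodies, is recognized through unrelated regions and agrees with the untagged reference. Bands resisting effective depletion will be reported as probably nonspecific. If none qualifies, we will list apparent masses and leave identity unresolved.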